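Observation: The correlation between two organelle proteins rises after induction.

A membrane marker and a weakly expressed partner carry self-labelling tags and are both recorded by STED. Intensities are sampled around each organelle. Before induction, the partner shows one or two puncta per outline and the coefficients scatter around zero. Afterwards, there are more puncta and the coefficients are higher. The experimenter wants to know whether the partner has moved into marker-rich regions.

Explanation: Greater abundance alone can produce this rise. A scarce protein's STED profile mostly records chance labelling and detection. Observed r is roughly true r × √(q1 × q2), where each q is the share of a channel's variance that is real. Induction can raise the partner's q without moving anything.

Action: Change how the partner is measured. Fuse it to GFP and image it confocally, which gathers more molecules and photons per spot. Reserve STED and Halo, normally a denser label than SNAP, for the membrane marker. Acquire GFP first and verify alignment. Draw each contour on the marker image and calculate Pearson's r between the two intensities along it. Plot r against partner brightness, compare size-matched organelles and use circular shifts as a baseline.

Check: Try uninduced cells first, because the advantage of GFP is an observation about signal quality and has not been quantified as a bias. If they remain barely detectable, report their correlation as inconclusive. This arrangement cannot resolve co-distribution below about 250 nm.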